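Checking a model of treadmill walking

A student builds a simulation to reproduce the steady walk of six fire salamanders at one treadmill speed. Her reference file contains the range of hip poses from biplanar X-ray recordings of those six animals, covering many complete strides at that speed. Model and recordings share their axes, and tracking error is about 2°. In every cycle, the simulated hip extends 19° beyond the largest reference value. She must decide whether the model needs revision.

The model should be revised. An overshoot of this size would be inconclusive against a few dissected joints, because living animals can move beyond the range sampled in cadavers. Here the reference already describes the living individuals performing the behaviour being modelled, and the discrepancy far exceeds tracking error. The ordinary comparison therefore holds. Plot all three hip rotations against stride phase, locate where the simulation departs from the recordings, and adjust the model. Then test it against strides withheld from that adjustment.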